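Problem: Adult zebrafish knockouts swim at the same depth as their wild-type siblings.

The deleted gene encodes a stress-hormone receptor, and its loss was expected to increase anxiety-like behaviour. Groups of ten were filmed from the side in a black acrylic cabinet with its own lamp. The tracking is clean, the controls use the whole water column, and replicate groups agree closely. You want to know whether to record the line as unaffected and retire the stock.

The usual response is to trust the controls and accept the null. However, a cabinet offers shelter, and mutants that hug the floor in an open room can look normal inside one. Wild types may swim alike in both places, so their behaviour validates neither.

Remedy:

1. Stand the same transparent tank, filled to the same depth, uncovered on a table mid-room. About 400 lux overhead, with a light panel 40 cm behind, is suitable.
2. Run cabinet sessions too, at similar brightness. Use fresh shoals or counterbalance the order.
3. Allow five minutes of acclimatisation, then film for ten.
4. Average each shoal's occupancy of all three vertical thirds, since enclosure can also bring out surface-dwelling.
5. With shoals as replicates, calculate D = mutant mean − wild-type mean per setting, and test D(exposed) − D(enclosed).

Report a negative, naming the conditions, only if both settings' intervals exclude a meaningful effect. Evidence for masking comes from one gene family in one laboratory, so cross-check by watching your home tanks in covered and exposed positions.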